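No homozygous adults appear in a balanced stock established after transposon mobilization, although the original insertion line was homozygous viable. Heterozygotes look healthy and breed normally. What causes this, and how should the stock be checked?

The chromosome has most likely acquired a recessive lethal during mobilization, usually an imprecise excision that deleted part of an essential gene beside the insertion. The next possibility is that the element reinserted elsewhere or left damage at a second site. Less often, the line inherited an unrelated lethal already segregating in the parent stock. Healthy heterozygotes are expected in all three cases.

First confirm the lethality by scoring at least 100 to 200 offspring from uncrowded vials, including late eclosers. Because balancer homozygotes die, about a third of adults should lack the balancer if your chromosome is viable.

The most informative test is a cross to a defined deficiency spanning the insertion site, with the original line as a control. If your chromosome is lethal over the deficiency, the lesion lies in that interval, and crosses to known alleles of the target and its neighbors will identify the gene. If it is viable, the lethal is probably elsewhere. You can then remove it by several generations of outcrossing through females without the balancer, following your allele by PCR, or simply use another line.

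For the molecular check, move the chromosome over a GFP balancer and collect nonfluorescent embryos or larvae. This matters because a deletion that removes a primer site looks perfectly wild type in balanced adults, where only the balancer amplifies. Run PCR across the site and at 1 to 2 kb steps on either side, with an unlinked control amplicon, then sequence across any gap. Test for the transposon ends as well, and locate any retained element by inverse PCR. If a P-element excision looks clean but is lethal over the deficiency, sequence the whole gene and at least 2 kb on each side of the site against the original line, since an indel too small to see on a gel can lie 1 to 2 kb away. Whole-genome sequencing is the fallback if these reveal nothing. Following some of the nonfluorescent animals on a plate will also tell you when they die.

Before attributing the lethality to your gene, rescue it with a genomic transgene and show that a precise excision from the same screen is viable. Keep the stock balanced meanwhile, as it may be a useful null.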